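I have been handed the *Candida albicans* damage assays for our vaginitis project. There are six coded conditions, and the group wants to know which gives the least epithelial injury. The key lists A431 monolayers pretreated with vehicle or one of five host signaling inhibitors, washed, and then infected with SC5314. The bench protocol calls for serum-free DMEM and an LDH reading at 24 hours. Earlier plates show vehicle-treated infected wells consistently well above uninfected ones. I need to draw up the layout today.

Does the medium need a second look? Serum-free DMEM causes trouble when the job is to compare clinical vaginal isolates. Most make few proper hyphae in it, so they can seem harmless while the reference strain damages cells normally. For such a panel, I would infect in serum-free, phenol red-free RPMI-1640.

But every infected well here receives SC5314, the reference strain itself. It filaments and causes reproducible damage in DMEM, and our earlier plates show a usable signal. The six conditions differ only in how the host cells were treated. I will keep DMEM and follow the bench protocol.

Each pretreatment gets replicate infected wells and matching uninfected wells, since an inhibitor could release LDH by itself. Vehicle controls go on every plate, and one yeast suspension serves all conditions. At 24 hours I will spin gently and assay the supernatants.

For each inhibitor, remaining damage is 100 × (treated infected − treated uninfected)/(vehicle infected − vehicle uninfected). I will repeat the experiment on separate days before ranking them.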